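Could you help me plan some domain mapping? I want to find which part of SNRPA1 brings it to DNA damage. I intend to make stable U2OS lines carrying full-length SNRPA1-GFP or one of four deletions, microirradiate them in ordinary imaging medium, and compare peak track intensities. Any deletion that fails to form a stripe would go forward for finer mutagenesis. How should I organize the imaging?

First give your full-length reference a stripe to lose. Untreated stable U2OS cells show little or no SNRPA1-GFP recruitment, so a harmless deletion could look just like one that removes an essential region.

1. Divide each line among vehicle, 50 μM DRB and 100 nM spliceostatin A. Inhibiting either transcription or splicing brings out full-length recruitment.
2. Stagger dosing so that every dish gets a full hour and little more. Long DRB exposure lowers RAD51, and two days in spliceostatin A induces γH2AX.
3. Hold the laser settings constant, include GFP alone, and image before and immediately after damage.
4. Subtract background, then divide the track's fold change by the whole nucleus's fold change.
5. Compare nuclei of similar starting brightness, because expression level can affect the outcome.

If you need a drug-free assay, express the constructs transiently at about two to four times the stable level. Otherwise, describe the map as one of inhibitor-dependent recruitment, and take forward the deletions that remain nuclear but lose the stripe under a treatment that recruits the full-length protein.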